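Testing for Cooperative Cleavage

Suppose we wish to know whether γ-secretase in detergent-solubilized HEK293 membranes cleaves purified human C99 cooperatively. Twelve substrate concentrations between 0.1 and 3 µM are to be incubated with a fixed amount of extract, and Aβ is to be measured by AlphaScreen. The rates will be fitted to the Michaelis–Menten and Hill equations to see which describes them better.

Use the C99 immediately after purifying it, even though this costs a purification for every run. Evidence for cooperativity lies largely at the foot of the curve. In at least one assay of this design, flash-frozen C99 reportedly produces scatter, lags or steps in just that region, increasingly so beyond a week at −80°C, whereas fresh protein gives a hyperbola. A Hill fit can turn such a lag into a coefficient above one. High activity at saturation offers no protection, since affected stocks retain it, and clean synthetic standards do not establish that reaction samples read correctly.

When frozen material is unavoidable, test it at 0.1 µM in triplicate, with inhibitor blanks. Measure three twofold dilutions, keeping Aβ in the linear range. Match the C99 in the standards at each dilution, because uncleaved substrate competes for the shared N-terminal antibody when that antibody is limiting. Accept the stock provisionally only if the triplicates agree and concentration multiplied by dilution factor is constant within their error.

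For the present question, claim cooperativity only if the sigmoid shape appears with newly purified substrate.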